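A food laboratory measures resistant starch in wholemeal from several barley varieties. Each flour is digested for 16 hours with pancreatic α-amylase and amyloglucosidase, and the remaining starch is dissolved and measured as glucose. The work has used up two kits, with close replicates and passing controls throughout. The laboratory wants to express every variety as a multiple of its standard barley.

The assay counts whatever escapes digestion, so a reading reflects both flour and enzyme. Write the reading for flour A with the old α-amylase lot as A, and with the new lot as kA × A. Do likewise for flour B.

Across lots, the ratio becomes kA × A/B. Side by side with the new lot, it becomes (kA/kB) × A/B. The lot therefore cancels only if both flours share one factor.

In wheat wholemeal, k can be about two and differs between flours, even at equal labelled activity. For kit controls and purified starch it stays near one, so they give no warning. The evidence is limited and does not cover barley, so measure k yourself.

Assay identical flours with both lots over several runs, holding other reagents constant. Logarithms turn factors into differences, so calculate d = ln(new/old) for each flour and run. For n runs, k = exp(mean d), with confidence limits exp(mean d ± t × SD/√n), using n − 1 degrees of freedom.

Apply a common correction only if the factors agree. Otherwise, reassay the varieties together, report ratios for each lot, and claim only what both support.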